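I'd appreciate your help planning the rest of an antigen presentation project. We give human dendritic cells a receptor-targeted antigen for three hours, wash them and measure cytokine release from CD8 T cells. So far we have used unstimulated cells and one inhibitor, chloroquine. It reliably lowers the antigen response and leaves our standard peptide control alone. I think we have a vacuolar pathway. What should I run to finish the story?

A T cell response reflects both how much epitope is made and how much MHC-I is available to carry it. Three hours in 25 µM chloroquine can reduce surface HLA-A2 on monocyte-derived dendritic cells without disturbing the peptide control, probably because abundant peptide still saturates the T cells. Your result therefore has two possible explanations.

Make staining your first job. Measure the restricting allele after every drug you use, copying the functional assay's concentration, timing and activation state. Subtract background, then divide drug by vehicle within each donor. Alongside this, find the peptide concentration that matches your antigen's response and repeat the drug comparison there.

If both measurements hold up, the confound is unlikely. If staining falls, you can claim chloroquine sensitivity, but you cannot distinguish poor processing from reduced MHC-I. The evidence for this effect is sparse, and it could account for little or all of your inhibition. Extra donors will not resolve that, and switching to bafilomycin means repeating the checks.

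Next, set up separate wells with 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor. Start each 30 minutes early and keep it in for the whole pulse. Trust only those that leave MHC-I and viability intact. If both proteasome drugs inhibit, confirm a cytosolic route with TAP blockade or an export assay.

Duplicate that plate with 100 ng/ml LPS added at the same moment as antigen, and reach a separate conclusion for each plate. Proteasome dependence may appear only with TLR4 stimulation, though this needs testing for each antigen. Do not mature the cells overnight, which can cost roughly nine-tenths of a receptor such as DC-SIGN.

Finally, add T cells straight after washing and read CD107a/b at 45 minutes, since reversible drugs wear off. Keep an overnight interferon-γ readout too, as an LPS boost may show only there.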